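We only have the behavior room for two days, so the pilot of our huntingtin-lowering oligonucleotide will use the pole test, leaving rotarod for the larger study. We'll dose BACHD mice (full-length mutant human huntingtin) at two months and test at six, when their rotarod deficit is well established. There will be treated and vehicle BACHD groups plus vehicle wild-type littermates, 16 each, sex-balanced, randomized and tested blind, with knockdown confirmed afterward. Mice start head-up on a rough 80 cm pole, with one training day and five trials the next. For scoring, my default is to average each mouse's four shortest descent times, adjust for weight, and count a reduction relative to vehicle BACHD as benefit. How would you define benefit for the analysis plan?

Six months is reasonable for rotarod, though that doesn't tell us what the deficit looks like on a pole. Randomization and blinding cover handling bias, and you'll know whether knockdown worked. BACHD mice are heavy, which you've anticipated, but treatment could itself change weight, so adjustment might remove part of its effect.

Now, what produces a short descent time? A capable mouse turns and climbs down promptly. But a heavy mouse with poor grip may slide, skip the turn or fall, and arrive sooner still. On rotarod, losing your grip worsens the score, whereas here it can improve it. The rough surface helps, but doesn't guarantee control over 80 cm.

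Would your scoring catch that? Keeping the four shortest times preferentially keeps slides, and might discard a mouse's only proper descent. Weight adjustment can't separate sliding from climbing in equally heavy animals. So vehicle BACHD mice could be faster than wild types, though results on this differ between labs, and a drug that restores control could lengthen their times. Your rule would call that harm.

Simply reversing the rule won't work either, because impaired mice might instead be slow, or a mixture of slow and sliding mice might average out as normal. We need a score on which failure always counts as failure, with the wild types showing whether there's a deficit to rescue.

I'd therefore film all five trials and score each blind as a success if the mouse turns fully and climbs down without sliding or falling, within a prespecified time limit. Compare success rates with the mouse as the unit, keeping controlled descent times and weight adjustment secondary. Define benefit as a higher success rate than vehicle BACHD, toward the wild-type level. If the two vehicle groups don't separate, call the pilot uninformative about motor benefit.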